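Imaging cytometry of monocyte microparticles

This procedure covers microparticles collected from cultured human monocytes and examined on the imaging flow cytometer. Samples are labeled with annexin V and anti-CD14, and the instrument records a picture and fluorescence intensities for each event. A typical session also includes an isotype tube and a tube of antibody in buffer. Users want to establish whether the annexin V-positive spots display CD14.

1. Make microparticles from verified CD14-negative cells exactly as you make the monocyte particles. Antibody can coat particles lacking CD14 and outshine both routine controls, and an image cannot show why it bound.

2. Label equal amounts with the same anti-CD14 conjugate and concentration, and keep imaging settings fixed, so that backgrounds are comparable.

3. Subtract negative particle intensity from monocyte particle intensity to estimate specific binding.

4. Score CD14 as detected only when that difference consistently exceeds the spread among negative preparations, because anything smaller could be background. An undetected antigen may still be present.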